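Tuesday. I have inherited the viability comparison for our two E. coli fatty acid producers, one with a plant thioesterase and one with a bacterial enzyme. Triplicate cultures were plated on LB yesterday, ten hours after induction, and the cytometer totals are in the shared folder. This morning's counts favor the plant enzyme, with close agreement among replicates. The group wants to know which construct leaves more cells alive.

A colony gets counted only after its founding cell has resumed dividing and grown into something I can see. Cells stressed by fatty acid production can take days to get there, and the wait may depend on the thioesterase. This morning's numbers therefore blend survival with speed of recovery. The tight triplicates cannot reassure me, because all three would miss the latecomers alike. The bacterial enzyme might yet come out well ahead.

So I need these plates to stay out of the waste bin, including the nearly empty ones. I'll ink today's colonies, bag the plates on the bench with an unused plate as a contamination check, and add marks each morning. Saturday will be day five. That is only a loosely supported target, so I'll continue until neither strain has gained a colony for two days running.

Then I'll convert the final counts to CFU/mL and divide by the cytometer totals. Dividing today's count by the final one will show how much I missed for each strain. For now, I'll tell the group that the ranking is pending.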